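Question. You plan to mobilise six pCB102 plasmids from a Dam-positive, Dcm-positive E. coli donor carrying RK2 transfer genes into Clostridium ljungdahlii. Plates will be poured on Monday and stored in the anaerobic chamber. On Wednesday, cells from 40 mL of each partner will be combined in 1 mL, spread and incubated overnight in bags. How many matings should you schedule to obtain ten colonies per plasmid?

Model answer. Donor methylation is the obvious concern, but the recipient is C. ljungdahlii, in which Dam and Dcm make little difference.

The number of matings depends on the yield of each, and this plan asks cells to stay joined while surrounded by liquid. Partners that are free to drift tend to touch only briefly, whereas an absorbent surface draws them together. That is probably why wetter matings give fewer transconjugants. Here the young agar takes up little water, the suspension adds plenty, and the bags prevent evaporation. Yields will be depressed, and a schedule built on them would waste cultures repeating a poor mating.

Plate water should therefore be controlled before the number is fixed. Pour the plates the previous week, leave them unsealed and inverted at 37 °C for one to two days, and then make them anaerobic. Keep the large cultures, since only about two recipients per million become transconjugants, but combine the cells in about 100 µL. Spread them and incubate unbagged for 12–20 hours, letting the mixture dry completely. Run one plasmid this way in triplicate, and use the lowest count to budget the matings for the other five.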